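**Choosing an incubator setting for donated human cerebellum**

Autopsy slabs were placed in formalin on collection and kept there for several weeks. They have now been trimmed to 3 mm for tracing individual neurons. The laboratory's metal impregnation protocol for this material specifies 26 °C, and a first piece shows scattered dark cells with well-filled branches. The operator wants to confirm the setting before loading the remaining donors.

Continue at 26 °C for the usual time. Warmth is a problem in Golgi-Cox staining when the brain was frozen without fixation, because the thawed tissue digests itself and far fewer neurons and spines appear. That material needs about 30 days in ice water. These slabs were fixed in formalin, which has already halted self-digestion. Chilling has no established benefit for them and would slow the filling of dendrites. Scattered labelling is normal for this stain, so process the remaining donors as planned, checking spines and branches on a section from each batch.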